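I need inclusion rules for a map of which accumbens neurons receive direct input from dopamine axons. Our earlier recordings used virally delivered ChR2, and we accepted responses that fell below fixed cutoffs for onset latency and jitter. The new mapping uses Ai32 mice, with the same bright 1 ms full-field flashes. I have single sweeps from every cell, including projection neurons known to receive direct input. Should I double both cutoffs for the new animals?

A delay that repeats on every sweep moves the mean and leaves the standard deviation unchanged. With bright flashes, reporter expression can add such a delay, so expect later responses with similarly low jitter.

Reset the latency cutoff using your Ai32 projection neurons, since the viral cutoff could reject direct inputs. Keep the jitter cutoff, because doubling it could admit polysynaptic responses. Evidence for similar jitter comes from one pathway, so confirm that these reference cells pass, using each cell's standard deviation of single-sweep onsets. Candidates that meet both cutoffs are consistent with direct input.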